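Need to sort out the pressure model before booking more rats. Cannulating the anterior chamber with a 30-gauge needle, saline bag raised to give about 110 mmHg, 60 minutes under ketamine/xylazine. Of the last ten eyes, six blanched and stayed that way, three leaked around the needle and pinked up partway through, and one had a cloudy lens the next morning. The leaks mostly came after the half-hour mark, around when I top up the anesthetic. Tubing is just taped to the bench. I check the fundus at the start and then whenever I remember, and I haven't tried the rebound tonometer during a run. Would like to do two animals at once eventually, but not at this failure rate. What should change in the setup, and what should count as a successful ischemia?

Your leaks most likely come from the needle moving when you top up, or when the rat lightens, so fix the mounting and anesthesia first. Stabilize the head, hold the needle in a micromanipulator or clamp, and tape a slack loop of tubing to the same platform as the animal. Place an intraperitoneal or subcutaneous line beforehand so you can redose without handling, typically with a third of the ketamine dose alone, just before the usual lightening. Isoflurane is steadier if your protocol allows it, but don't switch mid-study because it can alter injury. Hold body temperature at 37°C, since cooling protects the retina.

If undisturbed eyes still leak, suspect the entry wound. Dilate with tropicamide, apply proparacaine, and make one pass with a fresh needle through a short tunnel in the peripheral cornea, parallel to the iris, with the whole bevel inside. The cloudy lens was probably a needle touch, which this also helps prevent. Exclude that eye, because lens injury promotes ganglion cell survival and regeneration. Keep both corneas lubricated.

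Check that the saline surface is 150 cm above the eye for 110 mmHg. Take rebound readings at baseline, after raising pressure and every ten minutes on a timer, checking the fundus each time and after any top-up. The tonometer may be inaccurate that high, so use it mainly to spot drops. Watch the drip chamber too, as continued dripping means a leak. If a sealed eye pinks up, check for a blocked line, then raise the bag to about 165 cm (120 mmHg) for the whole study.

Count an eye as successful if the iris and fundus blanch within a minute or two, stay blanched for all 60 minutes, and reperfuse within about five minutes of release, with no lens injury or significant bleeding. Exclude interrupted runs rather than adding time. Once about nine in ten pass, add a second rat with its own line and stopcock, staggered by 15 minutes.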